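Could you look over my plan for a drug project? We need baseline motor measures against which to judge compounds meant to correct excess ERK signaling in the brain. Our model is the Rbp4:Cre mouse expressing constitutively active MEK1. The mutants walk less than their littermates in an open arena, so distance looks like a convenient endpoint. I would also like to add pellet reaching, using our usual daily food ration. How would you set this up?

Low distance can arise from illness as well as from altered motor circuits. Rbp4:Cre also recombines in liver, and active MEK1 enlarges it, so a drug might restore walking by acting outside the brain. The liver's contribution is untested, so check liver-to-body weight ratios and avoid treating distance as a cortical endpoint.

Drop the ration, because even mild restriction can sicken or kill these mutants. Remove chow for just 2-4 hours before one daily 5-minute reaching session, and otherwise feed all groups freely. If anyone's daily check finds illness, stop fasting and call your veterinarian.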